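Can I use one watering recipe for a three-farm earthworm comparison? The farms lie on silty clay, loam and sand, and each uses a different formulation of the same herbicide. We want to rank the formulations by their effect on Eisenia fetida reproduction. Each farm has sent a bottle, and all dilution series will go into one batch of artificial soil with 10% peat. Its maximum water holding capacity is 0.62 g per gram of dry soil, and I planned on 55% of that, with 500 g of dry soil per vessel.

Yes, one recipe will do. A fixed percentage causes trouble when worms live in different soils, because each holds its water with a different suction. A fine natural soil can be much too dry even at 60% of capacity, and such comparisons need matching at about pF 1.6 (−40 hPa). Your farms have supplied only the bottles, however. Every worm will be in the same artificial soil, for which the usual 40–60% is suitable, so you have no need for retention curves.

Your target is 0.55 × 0.62 = 0.341 g of water per gram, or 170.5 g per vessel. Subtract the water already in the soil and the water in the dosing solution to find what remains to be added.

Mix the herbicide in while the soil is only slightly moist, then top up each vessel separately, since stirring wet soil compacts it. Check worm-free spares after two days, and replace evaporation by weight so that water content stays within 10% of the target value.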